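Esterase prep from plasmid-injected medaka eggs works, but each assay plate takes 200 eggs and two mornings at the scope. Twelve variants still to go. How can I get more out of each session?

I would first shrink the assay, since that could save the most eggs. Run a lysate dilution series with a fluorogenic substrate such as 4-methylumbelliferyl butyrate, if your enzyme accepts it, in 20 µL in 384-well plates. Include uninjected lysate, because endogenous esterases will set your limit.

If you orient each egg to hit the cell, try injecting 2 to 4 nL straight into the yolk of eggs lined up in agarose grooves. It is faster, and an ef1αA Ds plasmid (10 ng/µL, with 100 ng/µL Ac mRNA) can give about three times the activity per injected egg, even though more die. Check your promoter first, because β-actin gains nothing there. Homogenize whole eggs at one day. To confirm the gain for your esterase, compare 30 eggs each way and choose by activity per minute of injecting.

Have a helper collect and clean eggs, and chill waiting batches briefly to delay cleavage. Freeze lysates in aliquots and assay the variants together against one wild-type reference.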